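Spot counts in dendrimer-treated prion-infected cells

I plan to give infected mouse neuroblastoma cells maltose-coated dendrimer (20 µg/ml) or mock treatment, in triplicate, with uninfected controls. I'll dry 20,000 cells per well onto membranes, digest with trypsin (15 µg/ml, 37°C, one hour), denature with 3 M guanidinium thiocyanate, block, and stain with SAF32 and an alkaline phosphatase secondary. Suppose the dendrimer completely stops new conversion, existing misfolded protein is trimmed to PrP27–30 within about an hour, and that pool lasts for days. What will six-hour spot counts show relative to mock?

The long-lived PrP27–30 pool could mask the block if the stain detected it, since most would remain at six hours and could greatly outnumber full-length molecules. However, SAF32 recognises the octarepeat region, roughly residues 59–89, which is removed when PrP27–30 forms. Guanidinium exposes buried epitopes but cannot restore missing ones. Trypsin cuts after lysine and arginine, which the octarepeats lack, so full-length misfolded protein can retain the epitope under this mild digestion. The stain therefore follows the young, untrimmed pool.

That pool turns over quickly relative to the experiment. Even treating one hour as a half-life, six hours without conversion leaves roughly 2% of the starting amount, while mock cells continually replenish it. Because spots are counted above a threshold, a cell would need to start at roughly sixty times that threshold to remain visible, which should be uncommon.

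Crowding could compress the difference, because 20,000 heavily infected cells may produce merging spots in mock wells. This would underestimate the mock count, but is unlikely to conceal such a large loss of signal. Any incompletely digested normal PrP sets a floor, which the uninfected wells measure.

Six-hour counts should therefore be far below mock, probably near the uninfected background. This reflects loss of newly made, full-length misfolded PrP, and does not mean the cells are cured, since PrP27–30 remains present but invisible to SAF32.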